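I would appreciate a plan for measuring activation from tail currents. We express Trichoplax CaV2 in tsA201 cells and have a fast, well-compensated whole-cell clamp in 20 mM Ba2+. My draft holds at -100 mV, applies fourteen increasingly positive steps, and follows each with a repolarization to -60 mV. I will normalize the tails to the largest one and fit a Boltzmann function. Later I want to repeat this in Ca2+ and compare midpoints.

Your analysis assumes that the same pool of channels is available on all fourteen sweeps. In Ba2+, Trichoplax CaV2 responses get smaller as pulses accumulate, even with minute-long pauses at -100 mV. Tails flow through those same channels, so the late ones that define your plateau would be undersized. The curve could level off early or sag, probably giving too negative a midpoint. Normalizing cannot remove an error that changes between sweeps.

A short, deep hyperpolarization ahead of every activating step prevents the loss. I would proceed in this order.

1. Begin each sweep with a little baseline at -100 mV, followed by 50 ms at -200 mV.
2. Move directly from there to the activating voltage, spanning -50 to +80 mV. Use 200 ms in a pilot to find when the current peaks, then time the repolarization near that peak.
3. Record the tail at -60 mV, and go back to -100 mV for 30 s. Ordinary inactivation also clears slowly, so reduce this pause only if repeated responses remain equal.
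4. Before collecting curves, run a train of identical +10 mV steps with the prepulse and another without it, in each ion. Plot amplitude by pulse number. You want the prepulse to remove the downward trend in Ba2+ without altering Ca2+ currents.
5. Inspect leak throughout, and reject recordings in which -200 mV damages the seal.
6. Retain the prepulse for the Ca2+ curves. If you exchange ions on one cell, start with roughly 100 pA of Ca2+ current to limit voltage error in Ba2+.
7. Fit the normalized tails to 1/(1 + exp((Vhalf - V)/k)), where V is the activating voltage and k is the slope factor.

The prepulse settings are empirical, and the mechanism is unresolved. If the loss survives them or also occurs in Ca2+, look for a separate problem.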